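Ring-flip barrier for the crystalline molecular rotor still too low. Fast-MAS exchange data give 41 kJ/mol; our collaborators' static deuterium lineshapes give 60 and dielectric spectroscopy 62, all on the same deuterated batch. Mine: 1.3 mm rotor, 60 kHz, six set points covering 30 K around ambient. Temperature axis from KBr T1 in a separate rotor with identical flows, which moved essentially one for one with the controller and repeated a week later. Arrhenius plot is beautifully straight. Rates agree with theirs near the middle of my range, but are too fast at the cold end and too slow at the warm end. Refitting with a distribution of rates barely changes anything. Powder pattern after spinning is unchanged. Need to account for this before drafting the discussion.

I'd suspect the temperature axis, and trust the 60 to 62 kJ/mol for now. If your 30 K is really 20 K, 41 becomes about 61, explaining both the straight plot and the crossover. KBr T1 changes only about 0.5% per kelvin here, so it can misjudge spans yet repeat well. Tracking the controller proves nothing, since the sample's offset needn't be constant.

This doesn't affect every setup, so check yours. At three or more set points, with the same spinning and flows, measure KBr T1, the drift-corrected 79Br shift (−0.025 ppm/K, anchored at slow spinning) and sealed neat methanol. For methanol, T = 409.0 − 36.54Δ − 21.85Δ² from 180 to 330 K, where Δ is the peak separation in ppm. Compare absolute temperatures and spans, and refit on methanol's scale if a second method supports its span within 1 to 2 K. If none agree, report the range of barriers.

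If the axis holds, suspect a nearly temperature-independent contribution, such as spin diffusion, which can survive 60 kHz spinning and inflates the cold rates most. Fit their Arrhenius law plus a constant and a small temperature offset, or go 40 K colder to expose a background you can subtract.

A limited measurement window also pulls rates towards the middle, if exchange is nearly complete at your first mixing time when warm, or competes with relaxation when cold. Simulate data from their rates using your delays and relaxation times, then run your usual fit. If it returns about 41, refit with explicit relaxation and the plateau fixed by the flip geometry, and extend the mixing times.

If everything comes back clean, put KBr in with the sample and remeasure at 30 kHz, reading both shift and T1. Until then, report 41 as an apparent barrier without a mechanistic interpretation.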